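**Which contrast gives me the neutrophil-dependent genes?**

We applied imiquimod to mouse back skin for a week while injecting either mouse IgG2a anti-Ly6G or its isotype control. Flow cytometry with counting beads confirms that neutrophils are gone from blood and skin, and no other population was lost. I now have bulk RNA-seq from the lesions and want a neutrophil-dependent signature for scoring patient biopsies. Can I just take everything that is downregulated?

**Best answer:** First check whether any population grew. Murinized anti-Ly6G can eliminate neutrophils while raising monocytes, whose transcripts could mask genes that belong in your signature. Compare absolute monocyte numbers between your groups, using CD115-positive cells per microliter of blood and Ly6C-high cells per area of skin. Percentages climb simply because neutrophils have left. The evidence for this effect is limited, so let your counts decide. If they are convincingly stable, proceed. If they rose, repeat with a regimen you verify leaves monocytes unchanged, perhaps the less efficient rat 1A8, before defining the signature.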